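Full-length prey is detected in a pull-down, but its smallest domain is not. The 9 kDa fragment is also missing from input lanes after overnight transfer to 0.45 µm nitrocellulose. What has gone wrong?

The fragment has most likely passed through the membrane. A 9 kDa protein transfers quickly and is poorly retained by 0.45 µm nitrocellulose, especially overnight. Since it is also missing from the input, the pull-down says nothing yet about whether this domain binds.

Switch to 0.2 µm PVDF, prewetted in methanol, or to 0.2 µm nitrocellulose. Use transfer buffer with 20% methanol and no SDS, and start with about 30 minutes at 100 V in a cold tank, or 15 to 20 minutes at 15 V semi-dry. Put a second membrane behind the first and probe both, because signal on the second shows that protein is still passing through. Letting the membrane dry before blocking also helps retention, but remember to rewet PVDF in methanol.

Check the gel as well, since 9 kDa runs with the dye front on a typical 10% Tris-glycine gel and may have run off. A 16% Tricine gel is best, although 4 to 12% Bis-Tris in MES buffer also works. Stop while the dye is still in the gel, and use a ladder that extends below 10 kDa.

If the input remains blank, confirm that the antibody can recognize this domain. One raised against another part of the protein will detect only the constructs containing that region, so probe for a shared tag if there is one. A dot blot of fragment lysate beside full-length and empty-vector lysates bypasses both gel and transfer, and a clear signal above the negative control shows that the fragment is present and detectable.

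The remaining possibility is poor expression or solubility, which is common with isolated domains. Compare cells lysed directly in SDS sample buffer with the cleared lysate and pellet. If the fragment is absent or insoluble, extend its boundaries by a few residues or fuse it to GFP or MBP, with a tag-only control. Get a clear input band before spending more material on pull-downs.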